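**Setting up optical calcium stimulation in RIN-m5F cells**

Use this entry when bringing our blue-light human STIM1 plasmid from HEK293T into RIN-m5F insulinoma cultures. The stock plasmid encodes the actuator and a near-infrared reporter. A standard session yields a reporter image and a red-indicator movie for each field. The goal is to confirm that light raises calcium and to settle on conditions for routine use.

The stock plasmid carries no Orai, so these cells must provide every channel. Under that condition, more actuator can produce less signal, however consistent HEK293T looked. Only one β-cell line is known to do this, so check ours.

1. Measure cells from barely positive to brightest, including failures, because a bright-only sample may miss the strongest responses.
2. Record F0 before blue exposure, and avoid ultraviolet light, which can also activate the switch.
3. Take (F − F0)/F0 near 100 seconds in every cell, so that values are comparable.
4. Chart it against reporter intensity and use a two-sided correlation test, since the trend may run downhill.
5. Chart F0 likewise, because resting leak can masquerade as a small response.
6. If responses drop, try the actuator and human Orai1 on one transcript. The matching channel should make expression level largely irrelevant, so accept a level trend once bright cells respond.
7. For experiments on native Orai, cut the DNA dose instead, because added channels would alter what you are studying.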